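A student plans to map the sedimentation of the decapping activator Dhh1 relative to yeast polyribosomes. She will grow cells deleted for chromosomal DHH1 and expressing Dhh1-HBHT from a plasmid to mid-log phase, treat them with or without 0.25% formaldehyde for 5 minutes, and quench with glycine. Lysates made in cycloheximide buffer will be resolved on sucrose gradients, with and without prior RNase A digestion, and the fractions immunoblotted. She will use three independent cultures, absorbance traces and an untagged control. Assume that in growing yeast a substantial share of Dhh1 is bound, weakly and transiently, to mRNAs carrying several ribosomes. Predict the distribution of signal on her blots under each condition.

Your blots will report where tagged Dhh1 ends up after lysis and a long spin, which need not be where it was in the cell. Cycloheximide holds ribosomes on mRNA but does nothing to hold Dhh1 there. A weakly bound protein will dissociate on dilution and have little chance to rebind as polysomes move away, so the uncrosslinked sample could look the same whether or not the association exists.

Formaldehyde should preserve that binding, but could also trap Dhh1 in unrelated heavy material. To mislead you, this would have to supply much of the signal across the polysome region. That is unlikely with brief, mild fixation of mid-log cells, which have few large processing bodies. RNase also helps, since protein aggregates should stay heavy, although digestion alone cannot distinguish polysomes from other RNA-dependent assemblies. If there were no association, you would expect Dhh1 to remain near the top even after fixation, or to sediment without following the polysome profile.

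The tag could alter Dhh1's behaviour, and the untagged control only tests detection specificity. However, it would have to largely abolish mRNA association to change this pattern. Dhh1 generally tolerates C-terminal tags, and rescue of the deletion strain's growth defect would be an easy reassurance.

Without formaldehyde, expect most Dhh1 in the light fractions at the top, with little in polysomes. RNase A will collapse those polysomes towards 80S but barely change the blot. With formaldehyde and no RNase, expect a substantial share across the polysome fractions, alongside a remaining light pool. With formaldehyde followed by RNase, most of that heavy signal should move to the light fractions, with some possibly around 80S where Dhh1 is crosslinked to or beside a ribosome. The untagged control should show no corresponding band.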